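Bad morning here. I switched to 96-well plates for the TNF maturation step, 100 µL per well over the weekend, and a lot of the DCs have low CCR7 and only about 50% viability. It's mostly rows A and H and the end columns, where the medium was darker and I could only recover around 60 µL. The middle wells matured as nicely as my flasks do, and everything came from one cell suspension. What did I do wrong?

This is almost certainly evaporation from the outer wells. Going from 100 to about 60 µL concentrates the salts up to 1.7-fold, enough to kill many DCs and impair maturation in the rest. The darker medium fits, and your healthy middle wells show that the cells and TNF were fine.

For the next run:

1. Put cells in the inner 60 wells only, and fill the outer 36 with 200 to 250 µL of sterile PBS or water.
2. Raise the culture volume to 200 µL so that any loss matters less. Keep your usual TNF concentration, with around 1 × 10⁵ cells per well.
3. Check the incubator's water pan and door seal. Losing 40% in a weekend is a lot even for edge wells, so the humidity may have dropped.
4. Keep the plate away from the door and fan. For weekends, sit it in a clean, loosely lidded box with a dish of sterile water, leaving a gap for CO₂ exchange.

To check the fix without spending cells, set up a plate this way with medium alone, leave it for the same time, and compare the volumes in B2 and G11 with the centre. They should be within about 5 to 10%. If they are still drying out, try another incubator, or use 24-well plates or flasks in the meantime. If you need all 96 wells, plates with a fillable moat are the best option.

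From this run, you can use the inner wells that have normal volume and viability, but check rows B and G and columns 2 and 11 for a milder version of the same effect. Exclude the whole perimeter, because topping up won't undo the stress and the survivors will give misleading CCR7 and migration results. If a treatment or control sat only on the edge, repeat that comparison with its replicates spread across the plate.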